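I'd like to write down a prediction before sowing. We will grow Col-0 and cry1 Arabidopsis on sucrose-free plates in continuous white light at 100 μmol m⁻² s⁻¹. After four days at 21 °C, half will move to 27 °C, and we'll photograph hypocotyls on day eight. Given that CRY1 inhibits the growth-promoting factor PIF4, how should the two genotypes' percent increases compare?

You are predicting a whole seedling's behaviour from one link in a network that combines several signals. The effect of removing such a link can depend on the other inputs and on the organism's stage and history, so even its direction may not survive a change of protocol.

The inhibitor argument suggests that cry1 will respond more, and at your intensity it does when warming starts at germination. Your seedlings get four cool days first, however. On that schedule, expect warm wild type to reach between three and four times its cool length, while cry1 only about doubles. You might then wrongly blame your seed stock. The reversal can't be deduced from the pathway: its cause is unknown, and the evidence is limited to one allele in one laboratory.

Tie your prediction to intensity, schedule and photoperiod jointly. Without long nights, wild type responds strongly either at about 10 from germination or at 100 after cool pre-growth, and cry1 gives the smaller percentage in both. Short days can allow a strong wild-type response in bright light without pre-growth, so they need their own test. Pilot both genotypes at 10, 40 and 100 on your schedule, with at least 30 seedlings per group and three biological replicates. Calculate 100 × (L27 − L21)/L21 from the mean lengths, and report those lengths too, because a tall cry1 baseline lowers the percentage by itself.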